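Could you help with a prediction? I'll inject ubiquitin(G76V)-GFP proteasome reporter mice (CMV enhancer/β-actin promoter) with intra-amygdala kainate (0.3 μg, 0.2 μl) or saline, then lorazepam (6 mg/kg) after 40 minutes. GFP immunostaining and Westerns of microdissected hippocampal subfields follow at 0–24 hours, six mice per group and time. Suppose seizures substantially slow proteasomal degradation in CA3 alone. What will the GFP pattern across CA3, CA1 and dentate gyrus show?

If this experiment misled you despite clean saline controls and agreement between staining and Westerns, the likeliest hidden step would be reporter synthesis. Both methods measure the balance of production and destruction, and saline animals cannot show what seizures do to production.

The CMV enhancer contains elements responsive to CREB and NF-κB, so seizures could raise transcription, perhaps in dentate gyrus or CA1. However, the enhancer/β-actin combination is already strongly active, and ubiquitin(G76V)-GFP is destroyed so quickly that its baseline is barely detectable. Where proteasomes work normally, a modest rise in message gives a similarly modest rise from that very low level. Substantially slower degradation can raise it severalfold. Mimicking that would take a large, sustained induction in another subfield, which is possible but less likely than a small, transient change. Measuring GFP mRNA in the same subfields would check this directly.

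The opposite failure would be CA3 making too little reporter to reveal its impairment. Ipsilateral CA3 takes most of the damage in this model, and injured neurons can suppress translation or die. To erase the signal, synthesis would have to fall about as much as degradation throughout the time course. With lorazepam curtailing the seizures, injury is usually partial and develops over hours, so surviving cells should still accumulate reporter. Cell loss is more likely to blunt the 24-hour Western, which you can interpret alongside a neuronal counterstain.

I would expect GFP to rise selectively in CA3, mainly on the injected side, while CA1 and dentate gyrus stay near saline levels. There should be little difference at the earliest time, followed by accumulation over several hours, seen as GFP-positive CA3 cells and a stronger reporter band. By 24 hours the signal may be patchy or declining where neurons have died or degradation has recovered.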